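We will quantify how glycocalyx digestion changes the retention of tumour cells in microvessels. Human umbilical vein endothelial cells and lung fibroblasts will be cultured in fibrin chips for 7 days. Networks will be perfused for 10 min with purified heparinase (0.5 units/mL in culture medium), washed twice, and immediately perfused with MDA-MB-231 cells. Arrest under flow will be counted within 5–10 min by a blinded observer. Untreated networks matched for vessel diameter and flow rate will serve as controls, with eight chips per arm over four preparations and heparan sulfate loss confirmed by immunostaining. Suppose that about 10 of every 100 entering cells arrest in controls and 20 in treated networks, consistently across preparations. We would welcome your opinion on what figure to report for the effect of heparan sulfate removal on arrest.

Let's start with what the method relies on. Enzymatic stripping comes from work on perfused vessels and cultured endothelium, and it assumes an accessible sugar coat, a selective enzyme, and a vessel that otherwise stays the same. We have perfusable lumens, purified heparinase that targets heparin and heparan sulfate, and staining to confirm the loss. Matching diameter and flow matters because these large cells can lodge mechanically, and we have that covered too.

Now, could digestion inflame the endothelium, so that we are really counting adhesion to newly induced receptors? Released fragments or trace contaminants can signal, but making E-selectin, ICAM-1 or VCAM-1 takes an hour to several hours. We finish roughly 20 to 30 minutes after the enzyme first arrives. Stored P-selectin and von Willebrand factor can emerge within minutes, but we would need enough release to trap an extra tenth of all entering cells, and a brief exposure to purified enzyme gives us little reason to expect that. Uncovering receptors that were already there is part of the effect we want to measure. Induction would matter more if we followed extravasation for hours.

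We also have a second sugar coat in the system, on the tumour cells. Could leftover enzyme strip that? They enter after two washes and are counted within minutes, so their exposure should be a small fraction of what the vessels received, and is unlikely to explain a doubling.

So we can report that heparan sulfate removal doubled early arrest, from about 10% to 20%. That is a relative risk of 2.0, or an absolute increase of 10 percentage points, with a confidence interval based on chips and preparations. We should describe it as arrest within 5 to 10 minutes under these flow conditions.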